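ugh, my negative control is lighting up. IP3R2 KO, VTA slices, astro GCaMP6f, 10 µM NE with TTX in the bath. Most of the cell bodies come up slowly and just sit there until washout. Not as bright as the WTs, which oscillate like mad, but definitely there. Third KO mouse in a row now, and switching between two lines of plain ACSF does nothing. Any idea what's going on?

It's probably a real IP3R2-independent response. In the VTA, the knockout can lose the big oscillations yet keep a low plateau in most somata, probably from store release through other IP3 receptors. Your ACSF switch also argues against a perfusion artifact. VTA responses to NE vary between labs, so check the mechanism in your slices, and re-genotype for both alleles if there's any doubt about hets.

Next, try NE with 10 µM prazosin. If the plateau disappears, it's likely alpha-1 driven, and you can test brief calcium-free ACSF and 50 µM CPA in separate slices. Start CPA right after a first NE application so stores can't refill. I'd expect it to abolish the second response. Persistence without calcium implicates stores, persistence after CPA implicates entry, and losing both suggests store depletion or store-operated entry. If prazosin fails, try yohimbine and propranolol, plus vehicle alone if you add ascorbate or acid.

For a negative control, use NE plus whichever antagonists abolish it. Treat the KO as reduced signaling, and compare amplitude and area under the curve, since counting responders hides the difference.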